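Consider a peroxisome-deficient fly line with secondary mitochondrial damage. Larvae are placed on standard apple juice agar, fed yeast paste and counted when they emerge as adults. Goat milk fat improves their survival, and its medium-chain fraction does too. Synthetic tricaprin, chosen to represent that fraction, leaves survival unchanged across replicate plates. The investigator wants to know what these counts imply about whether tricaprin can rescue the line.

Repeat the comparison with and without nipagin, if the medium contains it, before rejecting or reformulating tricaprin. The reason follows from what the counts measure.

Let S be unsupplemented survival without nipagin, and let B be tricaprin's net benefit on that medium. Nipagin is a routine antifungal that can harm mitochondria. Call its cost alone N, and call any extra loss when it accompanies tricaprin M.

With nipagin, control survival is S − N and supplemented survival is S − N + B − M. Their difference is B − M. The shared cost cancels, but the interaction remains, so a null result could mean either no benefit or a fully hidden one. Replication only measures B − M more precisely. Milk fat cannot settle the question because its interaction may differ.

Without nipagin, the difference is B. Therefore, M equals benefit without nipagin minus benefit with it. Obtain these quantities as follows.

1. List the additives in both paste and agar, flagging those that stress mitochondria.

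2. Prepare both media, and test no supplement, tricaprin and milk fat on each, holding dose and delivery constant. Unsupplemented, nipagin-free plates supply S and are indispensable.

3. Put healthy larvae on all six diets to expose adverse effects.

4. Begin with at least five independent plates of 25 first-instar larvae per condition, adding more if variation demands it. Use fresh plates and record microbial growth.

5. Estimate B and M with confidence intervals, using plates as replicates.

A clearly positive B shows that tricaprin suffices without nipagin, although explaining the whole rescue requires comparison with milk fat. If omission helps every group equally, nipagin is harmful but does not explain the discrepancy. If tricaprin still fails, investigate purity, dose, uptake and combinations.

Support for masking comes from a single fly mutant. Combined mitochondrial stress is a plausible but untested source of M, and impurities or microbes could contribute.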